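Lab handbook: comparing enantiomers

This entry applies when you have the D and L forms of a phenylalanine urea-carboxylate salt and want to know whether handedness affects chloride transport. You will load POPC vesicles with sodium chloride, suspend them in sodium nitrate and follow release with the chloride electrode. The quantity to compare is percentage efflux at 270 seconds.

Dose both enantiomers from 5 mM DMSO stocks by default. Phenylalanine salts of this kind transport modestly from DMSO in this assay but are described as inactive from plain water, and two flat traces cannot reveal a chiral preference.

1. Use one vesicle batch, so that batch variation cannot pass for selectivity.
2. Start at 10 mol% relative to lipid, then add more of the same stock. Activity is low enough that 50% efflux needs upwards of 15 mol%.
3. Subtract a solvent blank for every volume, because DMSO increases with dose.
4. At a clearly active dose, run the L form in triplicate from 5 mM stocks in DMSO, water and 95:5 water/ethanol, each inspected for solids and separately blanked. Solvent findings are inconsistent between labs, so we need our own.
5. Repeat any aqueous negative from DMSO, since it may conceal a transporter.
6. Record stock solvent and concentration, so that others can reproduce the comparison.

Use an aqueous stock for the pair only if it equals or exceeds DMSO in step 4. Otherwise, compare D with L from DMSO.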